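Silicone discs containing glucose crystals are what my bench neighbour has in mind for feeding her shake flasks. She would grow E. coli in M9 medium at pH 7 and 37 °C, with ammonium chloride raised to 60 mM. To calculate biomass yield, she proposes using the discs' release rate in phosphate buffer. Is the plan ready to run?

The buffer rate needs checking. In standard 96-well FeedPlates, another silicone feeder, ammonium above roughly 20 mM about halves measurable delivery into cell-free Wilms-MOPS medium at pH 7.5 and 37 °C. Should her discs share that behaviour, she would overstate delivery.

Shake discs in cell-free M9, three flasks with ammonium and three without, matching pH and osmolality. After 24 hours at 37 °C, assay glucose, correcting for evaporation by weight. If the gap clearly exceeds 10%, calibrate each nitrogen condition separately. Otherwise, use one release curve measured in her actual medium.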